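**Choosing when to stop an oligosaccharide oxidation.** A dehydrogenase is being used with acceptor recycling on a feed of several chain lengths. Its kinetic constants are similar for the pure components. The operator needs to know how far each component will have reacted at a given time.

**Caution:** Neither single-sugar constants nor single-sugar time courses guarantee even consumption of a mixed feed. Longer chains may react sooner, although evidence across enzymes is lacking.

**Action:** Run the mixture with the real acceptor system, and quantify each sugar and its acid chromatographically at several points before completion. Check that each pair's total stays fixed, to exclude hydrolysis. Express preference as ln(1 − fA)/ln(1 − fB), where f is the fraction oxidized, and see whether it departs from the kcat/KM ratio. Choose the stopping time from the mixture's curves.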